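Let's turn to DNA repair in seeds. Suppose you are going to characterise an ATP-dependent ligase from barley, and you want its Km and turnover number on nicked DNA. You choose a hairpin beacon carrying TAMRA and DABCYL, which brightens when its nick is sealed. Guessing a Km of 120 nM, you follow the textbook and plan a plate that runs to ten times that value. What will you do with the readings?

Your first job is to decide which wells deserve to be fitted. With a beacon like this, the fluorescence can be slow to rise once you reach about 300 nM, so that more substrate gives you a lower apparent rate. Yet the same sequence without those labels can show no inhibition on a gel. Fit a hyperbola through such wells and both constants come out low. Add substrate inhibition and you get a Ki that misleads you. Whether a barley enzyme will do this isn't established, so find out.

Start with 1 nM ligase, 0.1 mM ATP and 10 mM magnesium chloride. Set up 100, 225, 300, 600 and 1,200 nM beacon, and read every 5 seconds so that a slow start can't hide. Alongside, put two dilution series without enzyme. One is nicked beacon, which glows appreciably already. The other is sealed beacon, made with a continuous strand in place of the two short ones.

Take the fluorescence per nanomolar from the straight part of each series. Subtract nicked from sealed, and divide each reaction's initial slope by that difference. Now you have rates.

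Are the standards straight, the starts prompt and the rates free of any downturn? Then use your textbook range. If not, run early samples on a urea gel, using substrate with no quencher. Remember to multiply fraction ligated by substrate concentration, because saturation alone makes the fraction fall. If those rates drop too, think about real inhibition. If they stay up, keep only the beacon concentrations below the trouble.

Fit v = Vmax[S]/(Km + [S]), and divide Vmax by enzyme concentration for kcat. Should Km land near your cutoff, you have seen little of the plateau, and gel time courses are the first thing to try.

And if you can't run the check at all? Use about 10 to 225 nM, drop any concentration that lags, fit the plain hyperbola, and call your constants apparent.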